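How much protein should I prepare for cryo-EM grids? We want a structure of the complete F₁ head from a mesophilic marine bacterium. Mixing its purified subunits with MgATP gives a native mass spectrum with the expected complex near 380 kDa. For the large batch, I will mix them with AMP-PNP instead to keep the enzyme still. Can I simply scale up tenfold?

Test that substitution before scaling up. Even where assembly needs no hydrolysis, AMP-PNP can yield only α₂β₂γε, nearly a third lighter than your target. Adding the last αβ pair appears sensitive to changes that earlier steps tolerate, so your grids might hold no complete heads.

Run small parallel mixtures with ATP, ADP, ATPγS, AMP-PNP and no nucleotide, keeping each ligand and magnesium in the measurement buffer. If ATP gives 380 kDa and AMP-PNP doesn't under identical settings, scale up with ADP or ATPγS, whichever does. Reports vary between labs, so let your own spectra decide.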